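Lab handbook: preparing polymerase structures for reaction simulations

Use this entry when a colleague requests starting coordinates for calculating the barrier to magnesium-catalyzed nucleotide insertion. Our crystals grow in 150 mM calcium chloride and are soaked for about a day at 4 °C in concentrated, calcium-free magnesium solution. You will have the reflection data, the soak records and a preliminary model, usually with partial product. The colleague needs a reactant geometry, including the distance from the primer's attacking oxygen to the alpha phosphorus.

1. Refine catalytic site A as a calcium/magnesium mixture before exporting anything. Begin at 0.7 calcium and 0.3 magnesium, because growth calcium can remain the dominant ion after this soak. Labeling it magnesium would start the simulation from a geometry shaped largely by the wrong metal. Magnesium at site B is no reassurance, since B can exchange separately. Nor is product, which accumulated during the hours before freezing.

2. Control the refinement. Limit the combined occupancy to one and keep B-factors near those of neighboring ligands, because occupancy and B-factor compensate for each other. Fit site B and the reactant/product fractions separately. Try several starting ratios, since the suggested one is weakly established and exchange depends on enzyme and conditions.

3. List all other cations in the records. Sodium is easily overlooked and scatters like magnesium.

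4. Test for surplus electrons. Calcium ions carry 18 and the lighter ions 10, so magnesium alone will show positive difference density or too low a B-factor if much calcium remains. With calcium alone refined to occupancy p, a full site contains a calcium fraction near (18p − 10)/8. Thus 0.56 can mean no calcium.

5. Measure metal-oxygen distances under loose restraints, because tight ones impose your assumption. Magnesium gives about 2.1 Å, calcium and sodium both give 2.3-2.5 Å, and mixtures fall between.

6. Inspect an anomalous map where possible, as calcium stands out from both light ions, particularly at long wavelengths. Disregard a missing peak unless phosphorus or sulfur is detectable.

7. Decide what to hand over. If A has magnesium geometry and no excess scattering, export the reactant model. If calcium remains, supply approximate occupancies and explain that the attack distance does not describe a pure magnesium complex. To obtain that state, grow crystals without calcium or verify complete exchange directly in a new crystal.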